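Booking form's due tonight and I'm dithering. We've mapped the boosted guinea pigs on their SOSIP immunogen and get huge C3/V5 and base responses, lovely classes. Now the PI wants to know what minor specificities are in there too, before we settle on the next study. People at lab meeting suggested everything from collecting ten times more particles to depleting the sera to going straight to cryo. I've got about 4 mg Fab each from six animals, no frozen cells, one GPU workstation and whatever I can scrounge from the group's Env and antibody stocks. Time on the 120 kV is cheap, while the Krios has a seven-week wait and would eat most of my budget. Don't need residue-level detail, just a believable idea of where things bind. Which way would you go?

Book the 120 kV and map all six animals on a heterologous SOSIP. Strain-specific C3/V5 Fabs should drop out, which may expose minor responses at conserved sites, particularly on gp41. Cryo would face the same abundance problem at much greater cost.

Choose a related, stable, native-like trimer they never received that binds their sera in ELISA. Complex 0.5 to 1 mg Fab overnight with about 15 µg trimer, ideally preblocked with a base Fab, then run SEC. Combine each animal's epitopes from both probes as a minimum repertoire, since heterologous trimers miss strain-specific responses.

If that adds little, deplete about 1 mg Fab from each of your two best animals. Adsorb it on immobilized Env that retains C3/V5 and the base. Other shared specificities will go too, so choose the most epitope-knocked-out version available. Confirm depletion by ELISA, then complex the flow-through with about 15 µg immunogen.

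Meanwhile, run focused classification on your existing particles, and collect more only where it hints at something. Confirm new sites by monoclonal competition, and keep half of each prep in reserve.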